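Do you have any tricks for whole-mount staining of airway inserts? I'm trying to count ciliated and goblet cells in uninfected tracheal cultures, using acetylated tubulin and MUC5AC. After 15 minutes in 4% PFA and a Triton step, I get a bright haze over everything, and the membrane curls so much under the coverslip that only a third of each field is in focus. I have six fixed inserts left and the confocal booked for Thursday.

Cut the membrane out and mount it flat, and treat the haze as surface mucus until shown otherwise. Secreted MUC5AC gets fixed into a blanket that stains brightly. Next likeliest are excess antibody with too little washing, then membrane background. A quick z-stack separates them: mucus lies above the cilia in the MUC5AC channel, antibody background runs through the cells, and membrane glow sits beneath them, even in an unstained piece.

Quarter one insert for a pilot and save the other five. Compare your current stain, a gentler stain with more dilute antibodies, secondary only, and unstained. Fixed mucus is stubborn, but repeated gentle PBS rinses may lift some. For future cultures, wash apically with warm PBS three times for 10 minutes before fixing.

Permeabilize in 0.3% Triton for 20 minutes, then block for an hour in 5% serum from the secondary's host with 0.1% Triton. Start around 1:1,000 for acetylated tubulin and 1:200 to 1:500 for MUC5AC, overnight at 4°C. Use spun secondaries at 1:500 for two hours, with three or four 15 minute washes after each antibody. Both common primaries are mouse, so check whether you need isotype-specific secondaries. Add DAPI and phalloidin, since cell outlines make counting much easier.

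To mount, trim away the entire rim with a fresh blade, because it holds the curl. Lay each quarter cells up in mountant, add a number 1.5 coverslip, and let it set flat overnight, by Wednesday at the latest. If it still buckles, cut smaller pieces or use a very light weight, checking that the cilia aren't crushed.

On Thursday, take stacks at 0.5 to 1 µm steps in at least five fields per insert, chosen on DAPI. If haze persists, count goblet cells just below the apical junctions and leave the mucus and membrane slices out of the projection. Stacks will also rescue any remaining tilt.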